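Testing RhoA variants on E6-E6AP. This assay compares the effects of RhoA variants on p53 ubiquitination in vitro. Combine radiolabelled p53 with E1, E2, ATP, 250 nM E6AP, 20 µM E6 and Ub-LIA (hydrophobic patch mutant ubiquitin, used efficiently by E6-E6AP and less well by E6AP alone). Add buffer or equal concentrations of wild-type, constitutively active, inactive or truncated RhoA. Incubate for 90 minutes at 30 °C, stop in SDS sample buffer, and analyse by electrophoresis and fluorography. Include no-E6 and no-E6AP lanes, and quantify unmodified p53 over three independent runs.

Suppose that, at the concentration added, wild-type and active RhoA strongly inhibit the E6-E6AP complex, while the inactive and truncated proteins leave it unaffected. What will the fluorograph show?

Only p53 carries the label, so I am watching it move from its normal position into a ladder and high-molecular-weight smear. Any ubiquitination of RhoA or E6AP will be invisible.

I wonder whether Ub-LIA could distort the comparison. It makes activity more dependent on E6, so interference with E6 might look stronger than with normal ubiquitin. But the complex uses it efficiently, every lane contains it, and p53 recruitment already requires E6. To change the pattern, the mutant would have to create a variant-specific effect of its own, and I see little reason for that. It matters mainly if I extrapolate the exact degree of inhibition to wild-type ubiquitin.

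I also consider whether 90 minutes could let an inhibited reaction catch up. If the control consumes roughly 95 percent of the p53, tenfold inhibition would leave about three quarters unmodified, assuming first-order loss. Hiding that inhibition would require the control to finish within about the first ten minutes. An early time point would check this, but with strong inhibition I expect a visible difference.

So I expect the buffer, inactive RhoA and truncated RhoA lanes to show a depleted p53 band with abundant slower-migrating conjugates. Wild-type and constitutively active RhoA should preserve much more unmodified p53, with a fainter, shorter ladder. The no-E6 lane should show essentially unmodified p53, as should the no-E6AP lane, apart from slight modification if the p53 was made in reticulocyte lysate, which supplies some E6AP.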